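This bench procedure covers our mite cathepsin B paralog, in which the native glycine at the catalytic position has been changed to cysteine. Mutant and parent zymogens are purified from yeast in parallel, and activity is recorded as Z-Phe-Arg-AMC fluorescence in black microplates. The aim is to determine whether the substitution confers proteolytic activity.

Fluorescence comes from enzyme that has been processed but has not yet destroyed itself, whether or not it binds inhibitors normally.

1. Sample pepsin activation minute by minute, because activity may peak early.
2. Add 10 µM pepstatin A, remove the beads, and read immediately to limit decay.
3. Accept reproducible cleavage that increases with processing and concentration if the mock and surviving, processed parent remain at background, since these control for contamination.
4. Record E-64 sensitivity and probe labeling without requiring either, because limited evidence shows that revived paralogs can fail both.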